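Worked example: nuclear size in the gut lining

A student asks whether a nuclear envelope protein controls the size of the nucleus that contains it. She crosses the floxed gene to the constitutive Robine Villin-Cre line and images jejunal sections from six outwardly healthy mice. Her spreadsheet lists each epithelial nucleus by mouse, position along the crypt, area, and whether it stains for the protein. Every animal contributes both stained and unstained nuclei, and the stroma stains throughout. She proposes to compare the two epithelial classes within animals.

The proposed paired comparison is appropriate. To see why, consider the level at which the outcome is measured.

Patchy recombination causes trouble when the readout lies beyond the mutant cell, as body weight, stool consistency and microbiota do. Unrecombined crypts then contribute to the result and probably make up for defective ones. Such experiments require a driver shown to delete fully before the cohort is bred.

Here, each measurement belongs to a single nucleus whose protein status is recorded. Normal cells are never averaged into the mutant group, and they provide controls that share its animal, fixation and staining. The student should keep her driver.

She should match nuclei by position along the crypt, calculate the mean area of each class in each mouse, and subtract the stained mean from the unstained mean. The six differences can then be summarized with a confidence interval or a paired test, with the mouse as the unit of replication.

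Accounts of how patchy these lines are vary between laboratories and alleles, so anyone repeating the design should confirm by staining that both classes occur. Her conclusion will concern nuclear size, while the animals' good health shows only that they tolerate partial loss.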